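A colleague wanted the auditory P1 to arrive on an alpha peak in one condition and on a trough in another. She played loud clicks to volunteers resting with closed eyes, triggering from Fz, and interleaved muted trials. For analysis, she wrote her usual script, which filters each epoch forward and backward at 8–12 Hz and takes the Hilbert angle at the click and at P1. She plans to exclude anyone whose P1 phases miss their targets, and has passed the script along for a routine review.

The exclusion rule could discard perfectly targeted volunteers. Forward-backward filtering is zero-phase, and in the alpha band it blends roughly 200 ms of past and future signal. Conditions that are opposite at the click can appear nearly in phase 60 ms later, probably because the large later response leaks backward into both. A clean onset plot gives no assurance: where response and rhythm oppose each other, amplitude shrinks while phase holds, and then phase swings abruptly. The trough condition is most exposed.

I recommend these revisions.

1. Obtain each volunteer's alpha frequency f from an eyes-closed spectrum after removing the 1/f trend. Obtain P1 latency L, in seconds, from random-phase clicks with eyes open.
2. Confirm that onset targets equal (desired P1 phase − 360° × f × L) modulo 360°, with peaks at 0°.
3. Most importantly, switch to the endpoint-corrected Hilbert transform. Take raw windows ending at the click and at L. Fourier transform each, zero negative frequencies and double positive ones. Multiply by the complex response of a causal band-pass from 0.75f to 1.25f, invert, and use the last sample's angle.
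4. Base any exclusion on onset accuracy. Average exp(i × (measured − target)) in radians. An angle near 10° and a length near 0.9 are attainable bias and consistency, though scoring with the triggering algorithm is optimistic.
5. Present the causal P1 phases, which should be nearly opposite.

She should also plot both estimates over time and look for a dip and swing in one condition. Then she should add the average random-phase response to her muted trials and rerun both pipelines. If the zero-phase estimates merge there, merging needs no reset.

Her conclusion must stay modest. The lagging causal estimate mostly reflects activity before the click, and without ground truth she cannot exclude some real resetting.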